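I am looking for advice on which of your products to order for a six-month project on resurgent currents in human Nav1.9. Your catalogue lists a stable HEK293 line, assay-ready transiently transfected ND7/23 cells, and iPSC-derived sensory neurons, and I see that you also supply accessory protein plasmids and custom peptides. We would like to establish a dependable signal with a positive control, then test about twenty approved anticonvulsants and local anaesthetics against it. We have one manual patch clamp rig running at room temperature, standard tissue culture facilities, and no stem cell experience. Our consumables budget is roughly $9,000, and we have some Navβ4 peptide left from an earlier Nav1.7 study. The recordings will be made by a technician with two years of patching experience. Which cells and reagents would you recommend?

I would order the stable human Nav1.9 HEK293 line, an FHF2A plasmid with a fluorescent marker, and a matching empty vector. A-type FHFs produce Nav1.9 resurgent current, so FHF2A is your positive control, with FHF4A a worthwhile backup. Specify the A isoforms, since B isoforms lack the blocking region. Don't rely on your leftover Navβ4 peptide, as it fails in wild-type Nav1.9 at the usual 200 µM.

The stable line should give your technician the most consistent supply of recordable cells. Before ordering, confirm its typical current amplitude and whether it includes β1 and β2, which help expression. The ND7/23 cells suit a quick pilot or a fallback, but need TTX and repeat purchases. I would skip the iPSC neurons, given their cost, culture demands and mixed sodium currents.

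Freeze plenty of early-passage vials. Transfect about 48 hours before recording, and move the cells to 28 °C for the last night to improve surface expression. With a CsF internal, hold at −120 mV, step to +30 mV for 20 ms, and repolarize to between −40 and −100 mV for 100 ms. Look for a hump peaking at about 2 ms that is absent with empty vector, and measure it in a short, fixed window starting as soon as control tails clear. The current that grows over tens of milliseconds without decaying needs no FHF and is probably window current. Track it separately, since counting it or subtracting it as a baseline would distort your drug effects. If transfection limits your yield, order an FHF2A N-terminal peptide and a scrambled control, starting near 1 mM in the pipette.

Allow two months to establish the signal, three to screen, and one for concentration-response curves on the best three or four drugs. Screen at one concentration in five or six cells each, measuring both peak and resurgent current. Include time-matched vehicle controls with DMSO at or below 0.1%, since Nav1.9 drift can resemble drug block.

As planning allowances pending a quote, set aside $4,000 for cells and plasmids, $2,500 for culture and recording supplies, $1,500 for drugs and $1,000 in reserve. Buy the drugs once the positive control has worked in three separate transfections.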